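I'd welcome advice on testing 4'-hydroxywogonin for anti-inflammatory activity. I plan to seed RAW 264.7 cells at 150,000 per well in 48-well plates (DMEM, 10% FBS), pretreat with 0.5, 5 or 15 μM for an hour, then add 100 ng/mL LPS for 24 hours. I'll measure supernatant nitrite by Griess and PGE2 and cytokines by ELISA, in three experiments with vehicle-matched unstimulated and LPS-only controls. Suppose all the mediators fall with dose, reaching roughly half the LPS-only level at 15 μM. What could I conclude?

I'll imagine being one of these macrophages. For the first hour, a small flavone enters me, although serum albumin holds some of it back. Then LPS arrives. Within minutes I activate NF-κB and MAP kinases, within hours I release cytokines and build iNOS and COX-2, and overnight nitrite and PGE2 accumulate. The compound is present throughout, so it has every opportunity to dampen that response.

Could I simply be dying? To explain a halving, roughly half our productive capacity would have to disappear, and early enough to affect cytokines released in the first few hours. Late death or slower division would do little to those. Related flavones such as wogonin generally suppress macrophage activation at these concentrations, with substantial killing usually requiring more. At 15 μM in 10% serum, I am probably alive and responding less strongly, although falling mediators alone don't prove it.

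My medium will become somewhat spent by 24 hours, but my LPS-only neighbours face the same density, vehicle and wait, so that should not create a dose response.

I would conclude that 4'-hydroxywogonin dose-dependently reduces LPS-induced inflammatory mediator output in RAW 264.7 cells, with about half inhibition at 15 μM, most likely through real anti-inflammatory activity. I would count viable cells in the same wells after collecting the supernatant to document that, expecting any loss to be far too small to explain the effect. The result would not identify the target or establish activity in animals.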